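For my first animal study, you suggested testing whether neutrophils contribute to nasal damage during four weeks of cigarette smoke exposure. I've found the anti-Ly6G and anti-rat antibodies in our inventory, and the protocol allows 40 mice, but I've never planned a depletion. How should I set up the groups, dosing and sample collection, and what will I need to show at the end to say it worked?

I'd use eight mice for a pilot and 32 for the main study, because sustaining depletion for four weeks is the hard part.

1. Pilot depletion against isotype in four smoke-exposed mice each, ideally for the full month, since escape can appear after the first week.
2. Randomise the rest into four groups of eight: air or smoke, each with isotype or depletion. Match age and sex. This will detect only large effects.
3. A usual starting regimen is 25 µg anti-Ly6G (1A8) intraperitoneally daily, plus 50 µg anti-rat kappa (MAR 18.5) every other day, beginning two days before smoke. Controls get rat IgG2a plus the same secondary. Confirm your clones and approved injection schedule.
4. Take small blood samples at baseline, at first exposure and weekly, just before dosing. Use counting beads and intracellular Ly6G, because injected antibody masks surface staining.
5. Collect blood and heads 24 hours after the last exposure. Split each head, digesting one side for flow and fixing and decalcifying the other for blinded histology.
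6. Count Siglec-F+ and Siglec-F− nasal neutrophils separately, keeping Siglec-F and CD11c out of dump channels. Prolonged treatment may remove the positive cells more reliably, which blood and pooled counts would hide. This doesn't hold everywhere, so check in your pilot.

To claim depletion, show sustained reduction in blood and a preset fall in each nasal subset, say 80%, with monocytes preserved. If one persists, unchanged damage cannot rule out its role. A contribution to damage means depletion shrinks the smoke effect, tested as the interaction in a two-way ANOVA.

If the pilot shows escape, deplete for a shorter window or consider a CXCR2 antagonist.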